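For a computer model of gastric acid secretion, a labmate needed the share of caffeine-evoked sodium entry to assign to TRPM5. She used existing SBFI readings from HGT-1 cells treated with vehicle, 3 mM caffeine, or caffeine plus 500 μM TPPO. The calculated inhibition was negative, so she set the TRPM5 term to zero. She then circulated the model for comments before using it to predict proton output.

Taking the blocker-sensitive fraction as a channel's share assumes that the blocker adds no signal of its own. Here, TPPO alone contributes about as much as the caffeine, roughly doubling the total. Her zero therefore discards a channel whose knockdown takes away most of the caffeine response. Other doses may behave differently, which a TPPO-only titration would show. Nicotine's baseline shift and 9-phenanthrol's spectral overlap with SBFI make them poor replacements.

She should constrain the model with separate, qPCR-verified TRPM5 and TRPM4 knockdowns, alongside mock and non-targeting controls. Each group needs six vehicle wells and six caffeine wells in at least four independent experiments. The 30-minute ratios give response = R(caffeine)/R(vehicle) − 1, and the reduction her model must reproduce is 1 − response(knockdown)/response(control).

These reductions are not additive shares, and silencing is only partial. She also needs independent measurements of sodium content and proton output. A fluorescence rise of about 5% can mean roughly 40% more sodium, and secretion falls much less than the sodium signal does.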